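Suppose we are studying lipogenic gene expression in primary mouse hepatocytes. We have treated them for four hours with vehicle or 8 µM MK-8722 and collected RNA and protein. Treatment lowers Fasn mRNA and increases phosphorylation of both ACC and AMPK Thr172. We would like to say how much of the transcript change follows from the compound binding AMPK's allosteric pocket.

Begin with what produces the signal. At concentration c, we can write schematically:

AMPK activity = basal activity + D(c) + S(c).

D comes from direct binding and levels off as the pocket fills. S comes from energy stress, which appears when the compound hinders mitochondria and AMP rises. For MK-8722, AMP can account for around half the Thr172 response at a few micromolar, and respiration can suffer near 10 µM. Our 8 µM samples may therefore contain both terms. An AMPK knockout erases both, so it cannot apportion them.

We need a concentration at which D is large and S is negligible. Substrate phosphorylation approaches its ceiling through D alone, with little change at Thr172, whereas AMP promotes Thr172 phosphorylation. **It follows that we want the lowest dose with strong substrate phosphorylation and nearly basal Thr172.**

1. Locate that dose in cells, since EC50 values for the isolated enzyme can disagree by two or three orders of magnitude.
2. Expose hepatocytes to 0.1, 0.3, 1, 3 and 10 µM for four hours in the experimental medium. Run vehicle for the baseline and phenformin as a reference for S.
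3. Blot phospho-ACC, phospho-raptor and phospho-Thr172, apply the rule, and remeasure Fasn at that dose.
4. Lacking a titration, take 1 µM. Dilute 10 mM stock to 1 mM in DMSO, then add 1 µL per mL of medium, giving 0.1% DMSO. Unmeasured serum binding does not justify ten times more.

Binding can itself slow Thr172 dephosphorylation, so a rise only suggests S. To test it, compare wild-type γ1 with the AMP-insensitive R299G variant, which should preserve D and reduce S. Otherwise, measure respiration or energy charge, (ATP + 0.5 × ADP)/(ATP + ADP + AMP). ATP buffering can conceal mild stress, and viability cannot exclude it.

The numerical boundaries come from limited, short-term work without transcriptional readouts. Serum, cell state, duration or another compound may move them.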